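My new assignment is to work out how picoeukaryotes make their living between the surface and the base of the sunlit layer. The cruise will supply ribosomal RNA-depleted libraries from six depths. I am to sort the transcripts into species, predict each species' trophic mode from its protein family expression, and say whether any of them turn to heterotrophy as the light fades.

One reference would leave any depth trend provisional. In coastal poly-A data, some dinoflagellates switch predicted mode seasonally under one binning database and never under another. Whether my picoeukaryote libraries behave similarly needs checking.

I will bin against two databases containing my species, with identical settings, and compare calls wherever both bins are classifiable. I will also check photosynthesis, carbon fixation, digestion, fatty acid degradation and autophagy totals for conflicts. A depth switch goes in as a prediction only if both runs show it and those pathways fit. I will mark the rest unresolved.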